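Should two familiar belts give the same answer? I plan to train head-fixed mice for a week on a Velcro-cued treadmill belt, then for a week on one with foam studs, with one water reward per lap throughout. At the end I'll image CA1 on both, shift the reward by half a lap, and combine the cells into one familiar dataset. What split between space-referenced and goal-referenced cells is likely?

Best answer: You have equalised practice, but one condition is still learned in the light of the other. Earlier learning can shape how later material is stored, and more practice needn't undo that.

Your foam belt is a second environment with the same task. Goal-referenced cells can far outnumber space-referenced ones there, even after matched training, where a first belt gives a more even split. Pooling would then overstate goal coding in a first environment. Going back to Velcro afterwards isn't known to restore the baseline.

Support for this is limited, and some labs see only a modest shift, so find out what your rig does. Swap the belt order in half the mice. Run the first reward-move test before they ever touch belt two, then test belt two on its first day and again at a matched lap count. Retest some mice on belt one alone. If only the switched mice stay biased, history is the likelier explanation. Either way, report first and second belts separately.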